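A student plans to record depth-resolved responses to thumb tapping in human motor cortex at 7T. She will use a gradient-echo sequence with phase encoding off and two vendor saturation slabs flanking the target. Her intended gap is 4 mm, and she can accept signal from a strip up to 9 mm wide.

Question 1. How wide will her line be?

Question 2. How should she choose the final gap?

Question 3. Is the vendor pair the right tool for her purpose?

Answer 1. It will be wider than the displayed gap. Some set-ups give about 7–9 mm, while others need overlapping slabs to get that narrow.

Answer 2. She should acquire phase-encoded FLASH with and without saturation, measuring full width at half maximum, outside leakage and retained centre signal. Closing the gap narrows the line but costs signal within it.

Answer 3. Yes. Four custom bands are for lines near 4 mm. She should start at +4 mm and step down until she measures 9 mm or less, overlapping only while enough centre signal remains.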